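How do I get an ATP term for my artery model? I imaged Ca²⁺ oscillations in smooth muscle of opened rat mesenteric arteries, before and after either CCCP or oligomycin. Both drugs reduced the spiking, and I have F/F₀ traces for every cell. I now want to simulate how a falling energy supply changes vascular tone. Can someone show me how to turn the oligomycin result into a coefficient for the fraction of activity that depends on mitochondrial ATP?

**Best answer:** A coefficient taken straight from those traces could greatly overstate ATP dependence. Blocking ATP synthase keeps the respiratory chain reduced, favouring reactive oxygen species (ROS), which can suppress IP₃ receptor-dependent oscillations. Part, possibly most, of your oligomycin effect could be oxidative, while CCCP acts by another route. Separate these before fitting.

1. Run vehicle, oligomycin (1 µM, 20 minutes) and CCCP (1 µM), each with and without the mitochondrial antioxidant MitoTEMPO (10 µM). Record every artery before and after treatment. This comparison matters most.
2. Measure total ROS as well as superoxide, since a superoxide probe alone can miss the rise. Use pyocyanin as the positive control and N-acetylcysteine as the negative.
3. Divide each trace by its asymmetric least squares baseline. Extract spike amplitude and frequency, and measure the slow plateau from the baseline. An unchanged plateau argues against reduced Ca²⁺ entry.
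4. Calculate inhibition as 1 − after/before. Compare it directly with and without antioxidant, using animals as replicates and Welch's test for unpaired groups.
5. Confirm with TMRE that only CCCP depolarizes mitochondria.
6. If possible, photorelease caged IP₃. A response that survives oligomycin but falls with added CCCP supports distinct mechanisms.

Rescue of oligomycin alone means ROS contribute, so keep the rescued portion out of your coefficient. CCCP then probably acts through depolarization. Rescue of both suggests ROS may be the shared cause. If inhibition remains, verify that MitoTEMPO prevented the ROS rise, and measure ATP before assigning it the remainder. Should oligomycin do nothing in the new runs, combine the drugs to test whether CCCP drains ATP by reversing the synthase.

The evidence is limited to unpressurized arteries at room temperature, leaves an ATP contribution possible, and is mixed across labs. Measure rescue under the conditions you will simulate, because ATP may be limiting in warm, pressurized vessels.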